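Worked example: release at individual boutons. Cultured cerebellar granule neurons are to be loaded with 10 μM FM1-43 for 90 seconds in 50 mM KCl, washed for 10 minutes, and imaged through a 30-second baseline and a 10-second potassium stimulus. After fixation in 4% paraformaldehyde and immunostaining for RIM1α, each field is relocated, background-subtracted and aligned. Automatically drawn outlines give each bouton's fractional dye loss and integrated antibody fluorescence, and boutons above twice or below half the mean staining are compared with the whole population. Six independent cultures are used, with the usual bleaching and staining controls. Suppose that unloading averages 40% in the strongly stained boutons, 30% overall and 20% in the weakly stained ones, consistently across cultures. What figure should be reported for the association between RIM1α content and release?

Your strongly and weakly stained boutons may differ in size as well as in RIM1α, because integrated fluorescence grows with outline area. Could sorting on almost any stain therefore produce this gradient? Larger boutons take up more dye, but dividing each bouton's loss by its own starting signal cancels that scale factor. Size could still accompany a real difference in release, which would affect the explanation while leaving the association with total RIM1α intact.

What would not cancel is residual background or non-releasable dye, which depresses fractional loss most in dim boutons. If every bouton really unloaded 40%, this residue would have to supply a quarter of the starting signal overall and half in the weak group, while being negligible in the strong group. It would also have to track the antibody staining closely. After a ten-minute wash and background subtraction, some contribution is plausible, but it is unlikely to explain the whole gradient. The sorting itself uses a separately acquired image, so it does not select directly on noise in the unloading measurement, and random misalignment would mostly blur the relationship.

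I would report the result as measured: unloading was 40% in strongly stained boutons and 20% in weakly stained ones, a twofold difference of 20 percentage points. Against the population's 30%, which includes both subsets, these are 10 points above and below, or about 1.33 and 0.67 times the average. Give the uncertainty across the six cultures, and describe it as a positive association between total RIM1α staining and fractional release, without implying causation.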